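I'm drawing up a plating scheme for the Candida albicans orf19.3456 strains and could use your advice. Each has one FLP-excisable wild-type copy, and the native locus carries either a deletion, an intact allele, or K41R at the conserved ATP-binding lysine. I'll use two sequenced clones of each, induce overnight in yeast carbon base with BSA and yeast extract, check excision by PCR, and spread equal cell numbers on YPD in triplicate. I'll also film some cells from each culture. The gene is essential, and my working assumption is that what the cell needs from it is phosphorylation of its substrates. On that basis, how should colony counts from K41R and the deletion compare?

I start from what a colony requires, which is one plated unit that can keep dividing. After excision, a deletion cell has only its leftover kinase, so it may divide a few times but should not make a visible colony. A K41R cell keeps making protein, but if the essential job is phosphorylation, inactive protein leaves it in the same position.

Could K41R retain enough activity to grow? Arginine preserves the charge, and some kinases keep a trace of activity with this change. However, the lysine positions the ATP phosphates precisely, and replacing it usually cripples catalysis. That trace would have to sustain some twenty divisions from a single native-locus allele, so I consider rescue the less likely outcome.

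What else gives a colony? Any cell that escaped FLP excision will, and PCR on the bulk culture can look essentially complete while a small minority retains the gene. Even with no rescue at all, I would therefore expect a few normal colonies from both strains. Their numbers will reflect excision efficiency, so a severalfold difference between two tiny counts would say little about K41R. Genotyping survivors settles this, because escapers retain the wild-type copy, whereas real rescue would give many colonies, perhaps small ones, that lack it.

I also wonder whether dying cells might form chains or clumps and distort the number plated. The films will show that, but an error of a few fold could not conceal the difference between general survival and rare escape.

On your assumption, I expect K41R and the deletion to give similarly low counts, probably orders of magnitude below the intact-allele control, with the survivors mostly unexcised cells. I would plate the control at about 100 to 200 cells per plate, and both mutants at that density and at tenfold steps up to a thousandfold higher, so that the background is countable.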